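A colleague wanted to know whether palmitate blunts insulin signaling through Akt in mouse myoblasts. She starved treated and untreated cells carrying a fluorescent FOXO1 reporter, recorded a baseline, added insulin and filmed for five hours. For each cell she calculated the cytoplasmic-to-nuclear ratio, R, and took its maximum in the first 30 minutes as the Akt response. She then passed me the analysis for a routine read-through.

I would change the scoring window before comparing groups. In starved MCF10A cells given EGF plus insulin, this kind of reporter becomes Akt-specific only after about an hour, probably because other kinases contribute to early export. If that happens here, the peak could hide a real loss of Akt signaling. Baseline subtraction cannot help, because the stimulus itself causes the extra signal.

Rescore each cell as its median R over 90-300 minutes minus its median over the half hour before insulin. Check that the traces are not bunched at a ceiling.

Treat this as provisional, since the boundary comes from one reporter, cell line and stimulus. To find yours, pretreat both groups with vehicle, MK2206 or ipatasertib at the lowest fully effective doses, and include unstimulated wells. At each time, divide the median change from baseline under each drug by that under vehicle. Begin scoring once both fractions stay near zero. A brief rise that subsides under inhibitor does not by itself indicate drug failure. If the first 30 minutes matter biologically, blot for phosphorylated Akt.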